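A standard brain atlas tells MRI software where gray and white matter are likely to lie. Even as a starting guess, it can bias the final labels, apparently toward white matter, and averaging across subjects leaves some of that bias in place.

Likewise, a biologist who locks an approximate cell genealogy and re-estimates only its timing can greatly overstate growth, perhaps because wrongly placed cells force early divisions. Each result inherits the defects of something supplied in advance.

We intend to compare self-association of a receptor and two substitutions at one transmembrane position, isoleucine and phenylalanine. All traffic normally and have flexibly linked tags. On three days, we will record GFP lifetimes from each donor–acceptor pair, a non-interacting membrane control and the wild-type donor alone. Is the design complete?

What is supplied in advance here is the mutants' unquenched lifetime. It corresponds to the atlas or genealogy, and FRET efficiency to the labels or growth rate. Too short a reference understates association, and too long a reference exaggerates it, on all three days alike.

Unlike a genealogy, this input can be measured directly, and it must be. Even a normally functioning receptor with a distant mutation can show an unexplained baseline shift rivalling the FRET effect. One substitution may do so while another at the same position does not. Add donor-only dishes for both mutants each day, and use each variant's own amplitude-weighted τD in E = 1 − τDA/τD.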